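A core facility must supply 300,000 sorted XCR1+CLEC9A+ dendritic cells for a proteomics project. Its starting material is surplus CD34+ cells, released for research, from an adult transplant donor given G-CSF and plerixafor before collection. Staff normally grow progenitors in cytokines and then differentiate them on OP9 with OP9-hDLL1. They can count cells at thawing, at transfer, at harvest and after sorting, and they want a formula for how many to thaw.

G-CSF and plerixafor identify this as mobilized blood, which determines the culture route we should model.

Begin with N viable progenitors. Cytokine expansion multiplies them by E. Each transferred cell then produces D live descendants on stroma, of which a fraction f carries both markers. Sorting retains a fraction r. The delivered number is therefore T = N × E × D × f × r.

With non-mobilized adult blood, E can be one or less, while D can be small on OP9-only feeders. That is when it pays to remove the first stage and raise D and f by seeding onto irradiated human marrow mesenchymal stromal cells mixed 3:1 with OP9-hDLL1.

Here the donor was mobilized, so neither shortfall is expected and E remains a useful multiplier. The facility should keep both of its customary stages and thaw N = 300,000 ÷ (E × D × f × r), adding wells as needed. Reported performance is uneven from one laboratory to another, so measure all four factors on a small aliquot before relying on the calculation.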